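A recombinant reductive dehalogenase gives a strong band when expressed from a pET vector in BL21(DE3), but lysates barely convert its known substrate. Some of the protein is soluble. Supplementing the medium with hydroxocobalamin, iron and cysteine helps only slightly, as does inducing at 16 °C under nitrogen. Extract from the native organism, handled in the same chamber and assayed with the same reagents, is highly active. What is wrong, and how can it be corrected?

Most likely the enzyme lacks its cobalamin. BL21(DE3) cannot make B12 from scratch and imports it poorly, so supplementing the medium achieves little. Strong T7 expression may also outrun folding and cofactor insertion. The active native extract largely clears your chamber and reagents.

Coexpress the uptake genes, for example from pBAD42-BtuCEDFB. Include about 5 µM hydroxocobalamin, add 0.2% arabinose at OD 0.3, and induce with 0.1 mM IPTG at OD 0.7, keeping the iron, cysteine and cold anaerobic induction. Remove any Tat signal peptide from the construct.

That may not suffice in stock BL21(DE3), so also try a trc vector such as pTrcHisA in DH5α with 1 mM IPTG, which can give much more activity even with native uptake. Adding btuCEDFB on high-copy pRSFDuet can improve loading further, even without T7 polymerase. The best host may vary by enzyme, so compare product formed per amount of cells.

Incomplete iron-sulfur clusters come next, and a ΔiscR or Suf-enhanced host helps with those, so try one before DH5α if available. The third possibility is soluble but misfolded protein, for which I'd coexpress the cognate RdhT chaperone, if there is one.

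To distinguish these, purify a little anaerobically and measure the cofactors, expecting one cobalamin and eight irons per subunit. Elution in the void volume on gel filtration points to misfolding. Include a boiled control in your assays, since free cobalamin can dechlorinate some substrates.

If activity stays low, try anaerobic refolding with iron, sulfide and cobalamin, or a corrinoid-producing host such as Bacillus megaterium or Shimwellia blattae. A fully loaded but inactive enzyme may need the native organism's particular cobamide.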